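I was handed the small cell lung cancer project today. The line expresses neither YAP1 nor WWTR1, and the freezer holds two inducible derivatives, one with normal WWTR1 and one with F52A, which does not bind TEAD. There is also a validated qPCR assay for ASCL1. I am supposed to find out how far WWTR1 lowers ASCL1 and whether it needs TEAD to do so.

What is my baseline? F52A is tempting, but in virus-positive Merkel carcinoma it can raise T antigen while wild-type lowers it. Anything similar here would inflate my estimate of repression. I don't know whether that carries over to ASCL1 in lung cells, so I have to measure it.

I'll add inducible GFP in the same vector, take log2(induced/uninduced) for every line, and subtract GFP's value from each WWTR1 value. I'll test both differences two-sided and report them separately. A wild-type decrease with F52A flat or rising would support a TEAD requirement.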